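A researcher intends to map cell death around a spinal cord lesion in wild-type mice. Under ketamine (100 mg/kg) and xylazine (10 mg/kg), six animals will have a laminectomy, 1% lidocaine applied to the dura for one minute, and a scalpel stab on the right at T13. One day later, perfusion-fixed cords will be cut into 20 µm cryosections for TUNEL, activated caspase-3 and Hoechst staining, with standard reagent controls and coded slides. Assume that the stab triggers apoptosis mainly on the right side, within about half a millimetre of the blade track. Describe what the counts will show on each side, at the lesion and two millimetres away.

If this map came out wrong despite clean reagent controls, I would look for something that injured the cord or created labelling before the staining began. With no sham animals, the exposure is my first suspect. Laminectomy can bruise the dorsal cord, and lidocaine can be neurotoxic. However, 1% applied to the dura for a minute is a mild exposure, and this ketamine and xylazine dose is routine, with anaesthetic-induced apoptosis chiefly a concern in newborn animals. To obscure the pattern, these would have to kill cells on a scale approaching that of a blade passing through the tissue. I would expect at most a few superficial cells, and a systemic effect would not favour the right side.

Next I wonder about fixation and sectioning. Cutting can produce TUNEL labelling at edges, but it cannot activate caspase-3 in fixed tissue, and it would also affect the left side and distant sections. Those provide useful internal comparisons, so a misleading focus from processing seems unlikely.

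Within the track itself, necrotic cells can be TUNEL-positive and blood can autofluoresce. That could raise the core count, but requiring a Hoechst-stained nucleus and checking for condensation and activated caspase-3 addresses it. It would not move the peak elsewhere.

I therefore expect the counts to show the assumed pattern. TUNEL-positive and activated caspase-3-positive cells will be most numerous on the right at the lesion, falling steeply beyond about half a millimetre. TUNEL counts will probably be the higher of the two, with partial overlap, because caspase activation is transient and TUNEL also detects necrosis. The left side at that level will have far fewer, perhaps with a modest rise near the midline if the track lies close to it. Two millimetres away, both sides will be near background, with only occasional positive cells and little difference between them.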